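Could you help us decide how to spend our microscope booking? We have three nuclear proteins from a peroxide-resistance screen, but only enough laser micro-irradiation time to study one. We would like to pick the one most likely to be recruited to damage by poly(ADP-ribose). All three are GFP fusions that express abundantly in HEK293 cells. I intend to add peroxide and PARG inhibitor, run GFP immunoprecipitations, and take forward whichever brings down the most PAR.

Hold off on ranking them until you have blotted whole lysates for PAR. Proteins that protect against peroxide may reduce how much polymer forms, so your strongest binder could finish last. CHD6 overexpression suppresses PAR even under PARG inhibition. Whether your hits do so is unknown.

Compare each fusion with GFP alone after one hour of 5 µM PARG inhibitor, both with and without 1 mM peroxide. If all retain normal induction, your immunoprecipitations are reasonable.

If any loses it, test all three against equal amounts of biotin-PAR bound to streptavidin-agarose and quenched with free biotin. Skip the peroxide, and lyse with protease, PARP and PARG inhibitors. Mix 2 mg of extract with 5 µL of packed beads for two hours at 4°C, wash, elute in hot SDS buffer and detect GFP. GFP-CHD4 should be captured, while GFP alone and biotin-only eluates should be negative.

Book the microscope for the hit with the clearest specific recovery relative to input. Since capture only establishes association in an extract, check there that PARP inhibition prevents recruitment and PARG inhibition extends it.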